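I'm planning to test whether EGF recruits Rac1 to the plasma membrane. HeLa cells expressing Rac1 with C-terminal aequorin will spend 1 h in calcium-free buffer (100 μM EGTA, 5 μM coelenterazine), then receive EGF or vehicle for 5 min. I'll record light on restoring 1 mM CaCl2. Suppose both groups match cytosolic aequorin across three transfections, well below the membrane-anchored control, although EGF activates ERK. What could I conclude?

The assay reports location because aequorin beneath the plasma membrane sees more of the entering calcium than aequorin in the cytosol. Your anchored control shows that you can detect that difference, and ERK activation shows that the cells respond to EGF.

But can this fusion reach the membrane? Rac1 ends in a CAAX motif, CLLL, whose cysteine is geranylgeranylated only when the motif lies at the extreme C-terminus. That lipid, together with the adjacent basic residues, anchors Rac1. Adding aequorin after it prevents prenylation, and the basic stretch alone is too weak to substitute. Your fusion should therefore read as soluble in both groups, even if endogenous Rac1 moves normally in the same cells.

Put the tag on the N-terminus, leaving CLLL free. Aequorin tolerates additions to its own C-terminus poorly, so check light output, or image GFP–Rac1 instead. You could also blot membrane fractions for endogenous Rac1.

You could conclude only that this fusion stays off the membrane. Whether EGF recruits native Rac1 would remain untested.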